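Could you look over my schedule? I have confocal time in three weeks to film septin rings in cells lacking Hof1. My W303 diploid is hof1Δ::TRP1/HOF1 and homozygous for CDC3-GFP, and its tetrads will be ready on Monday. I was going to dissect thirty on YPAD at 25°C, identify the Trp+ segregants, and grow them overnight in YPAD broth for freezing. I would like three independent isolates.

Replace Monday's YPAD plates with fully supplemented synthetic glucose plates, leaving tryptophan in so that wild-type sisters can grow. At 25°C, rich medium kills W303 hof1Δ spores despite the added adenine, but most will form colonies on synthetic medium. Budget four to seven days at 25°C, then identify your Trp+ isolates, which should be the smaller colonies. Change the overnight broth to synthetic complete as well, and maintain the isolates in it at 25°C until imaging, since rich medium makes even established cells sick. Other mutants may behave differently and need their own comparison.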